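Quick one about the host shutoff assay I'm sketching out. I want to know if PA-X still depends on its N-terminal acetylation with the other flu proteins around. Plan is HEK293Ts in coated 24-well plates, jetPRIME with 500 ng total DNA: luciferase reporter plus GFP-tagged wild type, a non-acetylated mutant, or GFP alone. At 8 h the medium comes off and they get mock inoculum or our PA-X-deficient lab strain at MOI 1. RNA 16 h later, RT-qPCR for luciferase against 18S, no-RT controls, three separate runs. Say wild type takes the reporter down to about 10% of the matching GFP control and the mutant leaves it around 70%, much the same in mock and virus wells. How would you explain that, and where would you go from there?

The obvious reading is that PA-X still needs its acetylated N terminus for efficient shutoff, and that the other flu proteins don't make up for losing it. Wild type removes about 90% of the reporter and the mutant about 30%, with or without virus.

What could undo that is the transfection making the cells resistant to infection, since your virus wells would then just be extra mocks. That would take a strong antiviral response or badly damaged cells, and neither is likely here. HEK293Ts respond poorly to plasmid DNA because their cGAS-STING sensing is deficient, 500 ng with jetPRIME is an ordinary load for that well size, and transfecting these cells before flu infection is routine. You also take the transfection medium off before infecting, and every construct gets the same treatment.

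A modest drop in infection wouldn't hide a substantial rescue, either. At MOI 1, you'd expect roughly 60% of cells to be infected. If the mutant regained full activity in those cells, a simple weighted average would put the reporter at roughly 35% instead of 70%. Even with only 40% infected, it would be around 45%. Those are rough figures, but either would look different from what you describe, although a slight rescue could go unnoticed. Using the matching GFP control accounts for the virus's overall effect on the reporter.

From there, I'd use the same RNA to measure a few endogenous PA-X targets, bearing in mind that untransfected cells will dilute the effect, and a viral transcript to document infection for the figure. Then I'd use the GFP tags to compare localisation and abundance, to start explaining why the mutant is weak. I'd stick with the straightforward reading: the non-acetylated mutant remains defective with the other viral proteins present.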